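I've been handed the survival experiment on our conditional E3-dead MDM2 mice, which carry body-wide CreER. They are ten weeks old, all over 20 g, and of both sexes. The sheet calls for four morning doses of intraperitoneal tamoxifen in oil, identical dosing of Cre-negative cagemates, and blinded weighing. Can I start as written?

I'd be applying a mild stress while making the animals less able to tolerate stress. Two things that are harmless separately can be damaging together, and a control that gets only one of them gives no warning.

My mutants will be accumulating p53 just as the injections are, probably, irritating their intestines. With this allele, the abdominal route can injure the gut badly enough to reach humane endpoints while the cagemates thrive. I'd be calling a survivable genotype lethal.

So the sheet needs changing. The same doses can be tolerated subcutaneously, with similar recombination, though the evidence comes from few mice. Once that route is on our animal protocol, I'll pilot 3 mg on day 1 and 2 mg on days 2–4 in a few mutants and Cre-positive wild types. I'll weigh daily, examine the gut at days 5 and 10, and verify induction by allele-specific PCR and p53 staining.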